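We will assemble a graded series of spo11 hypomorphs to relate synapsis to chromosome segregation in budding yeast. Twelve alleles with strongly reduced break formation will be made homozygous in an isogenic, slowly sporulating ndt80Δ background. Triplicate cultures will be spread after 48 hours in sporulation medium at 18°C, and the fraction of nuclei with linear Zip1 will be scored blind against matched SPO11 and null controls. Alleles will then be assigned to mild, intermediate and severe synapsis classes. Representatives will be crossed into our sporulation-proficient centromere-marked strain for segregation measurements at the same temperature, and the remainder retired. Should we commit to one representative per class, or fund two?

What could make a representative misleading? Scoring noise seems a small risk with triplicates, blinding and matched controls. An isogenic background limits modifiers. Using the same temperature for both assays deals with cold-sensitive alleles.

Is anything else different between the assays? Yes, the screen lacks Ndt80 and the segregation strain has it. I can't treat that deletion as a neutral way to collect nuclei. Ndt80 drives exit from prophase, which helps end break formation. Without it, cells stay able to make breaks. Chromosomes that have not yet engaged their homologs are especially likely to keep receiving them.

What would that do to a weak spo11 allele? It would give it time to catch up. Breaks could accumulate slowly until much of the genome synapses. Alleles with quite different break rates might then look alike at 48 hours. In the sporulating strain, those cells could leave prophase much earlier. Having few breaks also means a weaker checkpoint signal to hold them back.

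Does slow sporulation in the cold rule this out? I don't think so. It may shorten the time spent arrested by 48 hours, but a long prophase can itself help weak alleles. The wild type and null controls only fix the ends of the scale. They wouldn't reveal compression in between.

Would two representatives help? They might reveal disagreement within a class. But both would come from the same biased ranking, and you might already have retired the useful alleles.

I think there is a substantial risk that these classes will overstate the synapsis achieved before division. I would put the money for second representatives into a Zip1 time course in the NDT80 segregation background at 18°C. Keep all twelve alleles until that is scored. Then assign the classes from those data and commit to one representative each.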